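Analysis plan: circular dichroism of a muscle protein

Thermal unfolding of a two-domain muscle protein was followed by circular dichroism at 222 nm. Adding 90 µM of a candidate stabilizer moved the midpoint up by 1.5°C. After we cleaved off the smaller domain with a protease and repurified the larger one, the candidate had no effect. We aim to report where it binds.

Most analysts would start by assigning the site to the missing domain. Yet weak detergent binding can create this pattern, whichever instrument follows unfolding. We will therefore melt both forms with 90 µM CHAPS and compare its vehicle-subtracted shifts with the candidate's. A match leaves the site unestablished. Because detergents move midpoints in either direction, and findings vary between groups, we will measure which way and how much ours move. Any assignment will also require an independent titration, such as calorimetry, that saturates at a believable number of molecules per protein.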